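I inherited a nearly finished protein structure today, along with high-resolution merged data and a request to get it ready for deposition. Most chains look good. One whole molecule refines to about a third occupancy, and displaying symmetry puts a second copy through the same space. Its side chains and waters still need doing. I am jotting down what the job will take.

Bragg data describe the average unit cell, so an ordered cell three times longer that averages to the same structure explains my measurements equally well. I can therefore build where the molecule is fully present and overlaps nothing. In the present map, I would keep giving it its mate's density.

Once I have ruled out twinning, mistaken symmetry and weak superlattice spots, I need an axis along which molecule, mate and gap can alternate under the same operators. If that is a, I reindex to (3h, k, l), triplicate the ordered chains and put the weak one in once, all at occupancy 1.

What I must get right is the free-R column. Old flags stay, and every unmeasured reflection gets one too, so REFMAC5 fills those terms from the model and the densities part.

Each round I will edit one ordered set, regenerate its translations, apply NCS restraints and scrutinize rotamers, since I have gained no observations.

Then I fold everything back, drop duplicates, assign 0.33 to the molecule and its waters, and refine once against the original data. There is little precedent, so R-free and the difference map there must satisfy me before I deposit.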